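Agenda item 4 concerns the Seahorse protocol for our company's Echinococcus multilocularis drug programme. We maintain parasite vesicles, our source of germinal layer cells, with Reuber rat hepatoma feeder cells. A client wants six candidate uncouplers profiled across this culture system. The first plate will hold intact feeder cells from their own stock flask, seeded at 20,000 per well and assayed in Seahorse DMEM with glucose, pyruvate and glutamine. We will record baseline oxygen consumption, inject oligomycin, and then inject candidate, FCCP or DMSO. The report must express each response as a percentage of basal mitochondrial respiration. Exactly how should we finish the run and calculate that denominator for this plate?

The usual finish, rotenone with antimycin A, was designed for mammalian cells, whose mitochondrial oxygen consumption runs through complex III to cytochrome oxidase. We need those inhibitors to reach their targets and leave no significant bypass. Echinococcus gives us reason to think about that, since it also has rhodoquinone-linked fumarate respiration, but this plate contains rat hepatoma cells. They come from their own stock flask, so we have no route for parasite carryover, and their role as feeders does not change their respiratory chain.

Being a tumour line, they may rely heavily on glycolysis, but with pyruvate and glutamine available, 20,000 cells should give us a measurable oxygen signal. Liver-derived cells can also consume oxygen through peroxisomal and microsomal oxidases. That consumption persists after the inhibitors, so it is exactly what the subtraction removes. Both inhibitors enter intact cells readily, and we need no permeabilisation.

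Could the earlier injections spoil the final reading? Oligomycin and uncouplers change how fast electrons flow, but neither provides a path around a blocked complex III. An excessive uncoupler dose could depress respiration, yet that would be part of the response, and our baseline is recorded beforehand. A redox-cycling candidate might raise the residual rate, but nothing here suggests one, and it would be apparent against the DMSO wells. The post-oligomycin rate cannot serve as zero because it still includes mitochondrial proton leak. We also have a third port free for the final injection.

We finish every well with rotenone plus antimycin A, each at 0.5 µM final, and take three measurement cycles. Our denominator is that well's last baseline rate before oligomycin minus its minimum rate after those inhibitors. We subtract the same residual from the rate after candidate, FCCP or DMSO, divide by the denominator and multiply by 100. We can be confident in the standard protocol for this plate.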